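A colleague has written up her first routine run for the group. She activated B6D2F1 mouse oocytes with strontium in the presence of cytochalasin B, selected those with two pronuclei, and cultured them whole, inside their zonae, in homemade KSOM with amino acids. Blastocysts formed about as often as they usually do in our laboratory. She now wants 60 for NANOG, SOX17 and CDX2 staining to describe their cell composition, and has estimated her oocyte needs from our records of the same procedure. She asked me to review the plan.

A hasty review would get the medium wrong, rejecting it because parthenotes can do badly in KSOM(aa). That problem arises when parthenotes are also separated into single blastomeres at the 2-cell stage. Those halves can largely fail in a medium that supports both intact parthenotes and split fertilized embryos, so neither group predicts their yield. For such work, one starts with a single-step human IVF medium, such as SAGE 1-Step, and compares media on the split parthenotes before choosing a sample size.

Her embryos stay whole. KSOM(aa) is adequate for obtaining blastocysts from them, and her records describe the very material she will use. I recommend that she proceed as follows.

1. Keep the activation procedure, medium and incubator settings unchanged, so that the records continue to apply.
2. Take three fractions from those records: oocytes becoming diploid 2-cell embryos, 2-cell embryos becoming blastocysts, and blastocysts recovered through staining and imaging. Use cautious values if batches vary.
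3. Divide 60 by the product of these fractions. If they were 0.75, 0.8 and 0.9, for illustration, she would need 112 oocytes.
4. Spread collection over several activation days, and record the numbers reaching each stage so that a poor batch is noticed promptly.
5. Fix the blastocysts at a consistent time after activation. Count NANOG-positive epiblast, SOX17-positive primitive endoderm and CDX2-positive trophectoderm cells in each.
6. Report the blastocyst rate alongside the counts, and state the medium and oxygen level, since cell numbers depend on culture conditions.

Her plan is sound, and she can order the animals without running a comparison of media first.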